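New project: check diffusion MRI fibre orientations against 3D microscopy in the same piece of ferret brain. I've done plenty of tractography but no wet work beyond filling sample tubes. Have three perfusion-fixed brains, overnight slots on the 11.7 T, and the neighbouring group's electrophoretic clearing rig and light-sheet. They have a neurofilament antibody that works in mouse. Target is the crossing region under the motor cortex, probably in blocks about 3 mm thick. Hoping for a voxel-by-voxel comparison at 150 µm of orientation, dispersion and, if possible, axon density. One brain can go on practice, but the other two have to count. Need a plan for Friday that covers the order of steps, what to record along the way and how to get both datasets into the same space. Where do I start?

Start by testing the antibody on thin sections from the practice brain, then take 3 mm blocks through the whole pipeline with your neighbours. Staining depth is the main risk, so cut one open to check its centre. If it fails, use 1 to 1.5 mm slabs. Allow two to three months before committing the other brains.

All MRI comes before clearing, which removes the membranes that restrict diffusion. Wash in PBS with azide for one to two weeks, scan the whole brain in perfluoropolyether, then cut an asymmetric block and rescan it. Try 3D spin-echo diffusion with segmented EPI at 150 µm, with about 60 directions at b = 4,000 s/mm², adding a shell near 8,000 if time and signal allow. Include a 50 to 75 µm structural scan and hold temperature steady.

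Next come hydrogel embedding, clearing at your neighbours' gentlest settings, and thorough washing. Allow one to two weeks per antibody, add a vessel label for landmarks, and index match. Acquire a whole-block overview, then the crossing at about 1 µm laterally with the finest axial resolution available. At every stage, photograph the block and record its three dimensions, orientation, solution, time and temperature, plus clearing current and antibody lot.

Register microscopy to the block structural scan, then to diffusion, using landmarks followed by affine and smooth nonlinear registration in ANTs. Keep some vessels aside to measure error, aiming below 75 µm, and pool neighbouring voxels if you miss that. Calculate structure tensors in native microscopy space, reorient the vectors using the local transform, and collect them into an orientation distribution for each MRI voxel. Check the method in corpus callosum first.

Orientation should compare well. Dispersion is biased by axial blur, so equalise resolution across axes before calculating tensors. On Friday, present density as exploratory, because neurofilament labels only some axons and light-sheet cannot separate the thinnest. Reserve adjacent tissue for electron microscopy if density matters.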